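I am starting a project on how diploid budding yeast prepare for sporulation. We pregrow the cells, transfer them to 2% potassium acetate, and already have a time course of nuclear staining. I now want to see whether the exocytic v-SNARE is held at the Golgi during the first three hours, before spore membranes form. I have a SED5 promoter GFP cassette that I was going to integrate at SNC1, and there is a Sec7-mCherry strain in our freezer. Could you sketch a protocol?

A quick experiment with those tags could persuade you that cells clear away their v-SNARE compartments before sporulating. At low expression, GFP-Snc1 becomes diffuse in all but a few acetate-starved cells, although GFP-Snc2 continues to mark a remodeled trans-Golgi network (TGN) brightly. Sec7 could compound the error, because it is a peripheral protein and starvation releases some of those from the Golgi.

1. Integrate your cassette at SNC2 to give a single N-terminal GFP. This change matters most. Make the equivalent SNC1 diploid too, because the evidence for the difference is narrow and may not carry over to your background and pregrowth conditions.
2. Label the TGN with the integral membrane protein Drs2, adding three mCherry copies to its C-terminus. Leave Snc2 green, as its mCherry fusion is dim. You can use N-terminally tagged Tlg2 instead to see the early TGN. Trust Sec7 only after checking it against one of these in acetate.
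3. Inspect growing cells. Look for Snc2 mostly inside the cell and at the necks of large buds, along with roughly five TGN puncta, though your diploids may differ.
4. Image soon after transfer and again toward three hours. Expect Drs2 to gather into one to three larger foci that become fewer with time. A small minority of cells will have none.
5. Count the cells with foci in each color, and only then calculate Pearson correlations. Snc2 and Drs2 each overlap with Tlg2 much more strongly after starvation, but you need to establish their overlap with each other directly.
6. Take stacks through the whole cell about every ten seconds. Markers come and go, with Tlg2 preceding Drs2, so one frame can mislead.

When you write this up, note that the SED5 promoter only approximates native expression, and do not equate diffuse Snc1 with inactive Snc1. Validate the reporters again before following later stages of sporulation.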